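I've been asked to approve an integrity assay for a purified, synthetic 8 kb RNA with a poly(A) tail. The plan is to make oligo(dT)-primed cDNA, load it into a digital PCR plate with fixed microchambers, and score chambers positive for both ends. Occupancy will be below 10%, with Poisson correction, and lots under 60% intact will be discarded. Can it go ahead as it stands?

Unrelated fragments sharing a chamber don't trouble me, given the light loading and the correction. What does is that an enzyme must travel the whole molecule before we call it whole. Any such test charges the enzyme's failures to the sample. Here, a reverse transcriptase that leaves the tail but never reaches the 5′ assay produces an apparent fragment, and we could throw away good lots.

In droplets, oligo(dT)-primed two-step can badly undercount intact RNA of roughly this length, while one-step with corrected linkage can approach electrophoresis. For chambers that is only my suspicion, and even droplet results differ among labs for no known reason.

I'll hold approval and try a compatible one-step mix, so that copying happens after partitioning. Since that can miss regions too, I'll run both workflows on a lot measured by electrophoresis. We should reject lots only with a workflow that comes close to that known intact fraction.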